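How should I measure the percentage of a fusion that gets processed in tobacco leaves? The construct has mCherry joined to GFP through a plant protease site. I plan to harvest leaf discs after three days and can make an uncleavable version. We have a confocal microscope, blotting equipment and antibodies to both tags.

**Best answer:** Any percentage built from product and precursor signals assumes that your method sees both equally well. If it misses more of one, the percentage tilts towards the other. Missing your released tag would make efficient processing look feeble.

That can happen with mCherry–YFP reporters, where anti-mCherry blots can give cleavage estimates five to nine times lower than blots for the partner. Poor transfer is suspected but untested, and for your leaf construct the bias itself is only a suspicion.

Blot each extract with both antibodies and work out two separate fractions. A mismatch reveals bias, but your fragments are similar in size and could both be lost, so a match is less informative. Add a confocal measurement of FRET loss, scaled between the uncleavable version and a fully separated pair. Regard the mCherry ratio as a possibly large underestimate unless both checks support it.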